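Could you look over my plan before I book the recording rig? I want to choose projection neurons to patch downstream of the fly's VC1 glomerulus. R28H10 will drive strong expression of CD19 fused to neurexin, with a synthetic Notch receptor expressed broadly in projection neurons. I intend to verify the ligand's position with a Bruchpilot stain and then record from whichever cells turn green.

Check who turns green before you book it. Overexpressed neurexin fusions can label projection neurons from other glomeruli while still reaching active zones, so a good Bruchpilot overlap won't protect you. My bet is on ligand sitting outside synapses, though it could just be more active ligand. Synaptobrevin and syndecan fusions keep uniglomerular labeling inside donor glomeruli, at the cost of some missed partners.

Not every lab sees the same thing, so compare all three yourself. Drive each separately with R28H10, using a receptor with neuroligin's intracellular domain. In 10–20 lobes per ligand, count uniglomerular cells with dendrites inside and outside VC1, and score driverless flies too. Expect one or two true uniglomerular partners.

If outsiders exceed background, my first try would be another domain or a lower dose, followed by a recount. If VC1 cells are missing, stain for the receptor, add a second ligand copy and recheck the outsiders.

Pick cells with whichever ligand passes, starting with synaptobrevin and syndecan, and let paired recordings confirm each connection.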